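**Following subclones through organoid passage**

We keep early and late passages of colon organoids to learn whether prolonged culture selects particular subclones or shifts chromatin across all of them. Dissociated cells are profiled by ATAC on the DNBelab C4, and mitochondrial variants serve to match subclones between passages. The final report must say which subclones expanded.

The customary preparation copies formaldehyde fixation from 10x, but on C4 it yields little mtDNA, leaving subclones hard to match. Crosslinks may be stalling amplification.

1. Treat washed cells with 1 mL of cold absolute methanol instead, for 10 minutes on ice. It preserves them without crosslinking and can multiply the mitochondrial fraction several times.
2. Rinse in cold PBS and permeabilize the intact cells, because extracting nuclei discards the lineage markers.
3. Test a spare culture first, since evidence is limited. Look for gains in both mitochondrial share and transcription start site enrichment.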